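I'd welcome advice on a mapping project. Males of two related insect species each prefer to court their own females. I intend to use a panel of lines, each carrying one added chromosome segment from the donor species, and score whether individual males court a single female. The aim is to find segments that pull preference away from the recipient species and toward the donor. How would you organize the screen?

Choose your females with a pilot. In Drosophila hybrids carrying a simulans X and a piece of the melanogaster X, preference can shift while males go on rejecting donor females. Treat that as a risk in your insects.

1. On the same days, offer donor, F1 or recipient females to segment-free males and a few carrier lines. Take donor females from the strain that parents the F1.

2. If donor females attract appreciable courtship, keep them. If neither they nor F1 females do, try more lines, as you may have sampled no shifted one. If donors are rejected but F1 females are sometimes courted, continue with F1 and recipient females.

3. Verify that males with the whole donor chromosome favor F1 over recipient females, and that segment-free males favor recipients.

4. Test every line with both targets, and compare its two courting fractions, correcting for multiple tests. Carriers may court less overall, so falling below the segment-free control doesn't demonstrate changed preference.

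5. When a line favors F1 females, test independent, overlapping segments before assigning the effect to its region.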